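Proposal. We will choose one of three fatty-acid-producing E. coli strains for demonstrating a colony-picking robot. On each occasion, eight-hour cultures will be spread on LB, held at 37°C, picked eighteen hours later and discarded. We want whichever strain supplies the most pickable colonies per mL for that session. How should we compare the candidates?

Review. This compares stressed cells through an outcome that develops gradually, and in such comparisons a short wait can make the sluggish seem unresponsive. Neurons deep in a thick spinal slice can appear insensitive to a channel blocker when tested too soon, probably in part because the drug reaches them slowly. Your strains may likewise add colonies for about five days, and the overnight leader need not be the best survivor.

However, this misleads only when the count is taken to represent eventual survival. You need colonies that the robot can pick at eighteen hours, and later arrivals cannot change that number. Ordinary overnight plating answers your question. Spread several dilutions from independent cultures, count pickable colonies once at eighteen hours, correct for volume and dilution, and choose the highest yield.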